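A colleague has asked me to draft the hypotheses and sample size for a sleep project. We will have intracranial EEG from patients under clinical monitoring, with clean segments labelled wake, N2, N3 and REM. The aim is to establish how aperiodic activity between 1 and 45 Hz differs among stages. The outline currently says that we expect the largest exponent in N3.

First I need to settle which quantity should move. These spectra bend, so I'll model them as log10 P(f) = b − log10(k + f^χ), plus peaks. The outline borrows its prediction from broadband lines, which steepen in N3 largely because the bend slides downward. Borrowing "steepest in REM" from 30–45 Hz fits would be no better. With the bend modelled, I expect χ to be almost level across N2, N3 and REM, though higher in wake.

Powering on χ would therefore mean chasing almost nothing. My primary outcome becomes knee frequency, k^(1/χ), predicted to be lowest in N3.

Assuming normality and equal variances, Cliff's δ converts through d = √2·Φ⁻¹((δ+1)/2). I can anticipate d approaching 2 for the N3 knee contrasts, and perhaps half that, much less certainly, for REM against N2. These are exploratory, region-level sizes, so I'll assume smaller patient-level effects and check the variance in pilot recordings.

For χ, I'll prespecify an equivalence margin, since a nonsignificant difference alone wouldn't demonstrate similarity.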